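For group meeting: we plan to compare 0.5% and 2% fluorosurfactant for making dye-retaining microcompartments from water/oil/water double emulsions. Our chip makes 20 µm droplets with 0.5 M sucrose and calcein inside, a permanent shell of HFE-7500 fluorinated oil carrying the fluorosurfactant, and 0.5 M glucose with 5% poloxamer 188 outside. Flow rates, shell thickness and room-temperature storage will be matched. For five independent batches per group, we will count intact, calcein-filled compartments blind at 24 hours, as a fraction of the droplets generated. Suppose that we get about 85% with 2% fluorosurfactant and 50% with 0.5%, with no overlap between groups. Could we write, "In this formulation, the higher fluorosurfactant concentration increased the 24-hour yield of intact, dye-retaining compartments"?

The proposed sentence claims a difference in yield, so the test is whether anything other than fluorosurfactant concentration could produce that difference in the counts.

Water can cross a fluorinated oil shell, making osmotic stress the first candidate. However, the two 0.5 M sugars roughly balance, and 5% poloxamer 188 adds only about 6 mM. Even allowing for nonideality, a modest change in core volume would remove the mismatch, which is the same in both groups.

Dye loss comes next. Calcein is highly charged and poorly soluble in fluorinated oil, although surfactant aggregates could carry some across. Such transport should increase with surfactant concentration, working against the supposed result. The endpoint also requires both integrity and visible dye, so leakage and rupture properly count as failures.

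Counting could mislead if only survivors were considered, because a burst compartment leaves just an oil droplet. Using droplets generated as the denominator includes those losses, while requiring a calcein-filled core excludes the remnants. The dense HFE-7500 should make the compartments sink, but matched size and shell thickness give both groups similar settling, and blinding guards against selective scoring.

Finally, the higher concentration might help compartments survive formation rather than storage. A single count cannot separate these effects, but either would raise the 24-hour yield, and the sentence claims no particular mechanism. Chance is also an unlikely explanation, since complete separation of two groups of five independent batches has a two-sided probability of 2/252, or about 0.008, if concentration has no effect.

The comparison can therefore proceed as planned, and the supposed result of 85% against 50% would justify the sentence as written.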